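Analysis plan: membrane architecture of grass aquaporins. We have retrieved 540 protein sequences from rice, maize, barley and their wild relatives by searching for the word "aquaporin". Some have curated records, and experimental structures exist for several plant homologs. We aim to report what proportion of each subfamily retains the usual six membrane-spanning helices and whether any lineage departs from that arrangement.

A quick run of one highly ranked predictor could present a repeated software error as a new lineage trait. General benchmarks remove similar sequences, whereas our collection is full of them, so one misread segment could spoil a whole subfamily's counts. Neither a familiar fold nor deep sequence profiles rule this out.

1. We will estimate from curated records how many entries should have six helices, since keyword searches admit nonmembers.
2. We will remove any transit or signal peptides. Where a signal peptide is removed, the new N-terminus will be constrained as non-cytosolic.
3. We will run SCAMPI-MSA, Philius, TMHMM and HMMTOP through our own pipeline and score each on well-characterized members of every large subfamily. These scores will determine how far we trust each tool.
4. We will transfer experimental topology only from homologs with over 40% identity and over 80% of the query's length, with every helix covered by the alignment.
5. Each predictor will receive a weight between 0 and 1 equal to its per-protein accuracy, and experimental evidence will receive about 20. At each residue, support for a label will equal the summed weight of sources giving it divided by the total weight. These supports will constrain a topology hidden Markov model.
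6. Reliability will be the mean posterior probability of the labels along the best path. We will start with a cutoff of 0.85 and recalibrate it on known aquaporins.
7. We will inspect counts other than six, split votes and low reliabilities before interpreting them.

The evidence behind these precautions comes from GPCRs and older software, and it varies between labs. Aquaporins may behave differently, so we will also check the consensus against known members withheld from weighting and topology transfer. Our overview figure will use curated counts, with a note that many are themselves predictions.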